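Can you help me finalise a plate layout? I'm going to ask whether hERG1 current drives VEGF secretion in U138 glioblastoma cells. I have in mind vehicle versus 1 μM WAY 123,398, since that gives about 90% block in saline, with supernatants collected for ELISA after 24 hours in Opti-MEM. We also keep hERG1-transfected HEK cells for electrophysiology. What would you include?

Add 5 and 40 μM WAY, and verify block with drug incubated in your medium. For reasons still unknown, 1 μM blocks far less after 15 minutes in Opti-MEM at 37°C, so your layout invites a false negative. Expect no clear VEGF change at 1 μM, a decrease at 5 μM, and roughly half the secretion at 40 μM. That top dose still blocks strongly after a day with cells, though it isn't a known minimum.

On your HEK cells, compare 1 and 40 μM made fresh in saline, warmed in medium for 15 minutes, and recovered from 24-hour cultures. Read tails at −120 mV following 10 seconds at 0 mV, with drug-free medium as your reference.

High doses also inhibit EAG channels, so make room for an EAG-expressing line without hERG1, treated up to 40 μM. Add a second blocker, cell counts and another secreted product as well.

Run the full series, judge VEGF against measured block, and draw no negative conclusion from a dose that hasn't kept strong block.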